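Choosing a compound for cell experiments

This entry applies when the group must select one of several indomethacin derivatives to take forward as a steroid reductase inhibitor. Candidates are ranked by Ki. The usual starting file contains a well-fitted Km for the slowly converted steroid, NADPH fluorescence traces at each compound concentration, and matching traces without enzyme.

1. Compare inhibited traces with their blanks before ranking anything. Quenching compounds can leave slow reactions fading less than blanks, even when Km looked excellent.
2. Reject affected curves, because recalibrating NADPH cannot rescue negative net rates.
3. Repeat those incubations, stop them during linear turnover, and quantify product by chromatography and mass spectrometry, which avoids the optical background.
4. Refit each IC50 from product formation, since its error passes directly into the ranking. For competitive inhibition without tight binding, use Ki = IC50/(1 + [S]/Km), stating how Km was measured.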